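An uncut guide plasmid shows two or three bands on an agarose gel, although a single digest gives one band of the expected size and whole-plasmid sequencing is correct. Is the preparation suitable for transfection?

Yes. Uncut plasmid normally runs as several bands because supercoiled, nicked and multimeric forms migrate differently. One band of the right size after digestion, together with correct sequencing, shows that they are forms of the same plasmid.

Ideally, the fastest major band, usually the supercoiled form, is the brightest. Go ahead with your usual amount, using a low-endotoxin preparation for sensitive cells. A fresh preparation is only worthwhile if most of the DNA is nicked and transfection is poor.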